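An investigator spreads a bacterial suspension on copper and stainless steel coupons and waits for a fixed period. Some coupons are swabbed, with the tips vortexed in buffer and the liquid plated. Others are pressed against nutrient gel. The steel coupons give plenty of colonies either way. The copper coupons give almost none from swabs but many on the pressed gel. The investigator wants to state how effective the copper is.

**1. Can cells trapped in the swab explain the difference?**

They are unlikely to, because trapping would also affect steel, where the methods nearly agree. On copper, contact counts can be 100–1,000 times higher. The probable cause is that injured cells recover on gel but are killed by rubbing and elution. This revival is inferred, and the evidence covers few strains and products.

**2. How should the discrepancy be measured?**

Use separate, equal areas with matching exposure, medium and incubation, and plate all the liquid from copper swabs. For each metal, find G = mean log10(contact count) − mean log10(swab count). Steel's G represents ordinary collection differences, so G(copper) − G(steel) isolates the estimated copper effect. For blank swabs, use the detection limit and call the gap a lower bound. Repeat this for every copper product.

**3. What should be reported?**

Give mean log10(steel count) − mean log10(copper count) once for each method, and label both values. Expect the swab value to be larger, often by two or three logs. Never pool the counts or correct copper results with a recovery efficiency from steel.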